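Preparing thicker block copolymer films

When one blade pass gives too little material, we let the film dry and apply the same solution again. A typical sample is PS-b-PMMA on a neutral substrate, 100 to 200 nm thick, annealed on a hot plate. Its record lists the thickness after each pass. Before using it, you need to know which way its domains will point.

1. Confirm that the thicknesses roughly add, because this suggests the first coat survived.
2. Anneal a film one coat thick and predict from its orientation. Total thickness can mislead, since each layer apparently orders before the boundary heals.
3. Consider how the layers will join. Vertical cylinders can register and fuse, keeping their orientation through long heating.
4. Compare cross-sections of the stack and an equally thick single coat, annealed alike. This check matters because layering can also favor horizontal order, and separate early ordering is inferred rather than directly measured.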